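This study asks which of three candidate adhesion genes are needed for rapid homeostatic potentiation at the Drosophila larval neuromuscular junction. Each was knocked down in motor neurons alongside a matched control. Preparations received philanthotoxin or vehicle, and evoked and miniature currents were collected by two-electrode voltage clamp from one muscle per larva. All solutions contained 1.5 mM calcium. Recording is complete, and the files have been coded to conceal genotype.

The analysis will use the conventional comparison of toxin with vehicle. Hits obtained at 0.3–0.5 mM calcium need retesting, because a loss of potentiation there may not persist at physiological calcium. The present data were collected at the assumed physiological concentration, so no additional calcium series is planned.

The primary outcome will be quantal content, defined for each larva as mean evoked amplitude divided by mean miniature amplitude. We will first verify that toxin reduced miniature amplitude in every genotype and raised quantal content in controls. Complete compensation corresponds to the reciprocal of the change in miniatures, so a halving predicts a doubling.

For each candidate, log quantal content will be modeled on genotype, treatment and their interaction, with Holm correction across the three interaction tests. Vehicle groups will be compared separately to describe baseline release.

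A gene will be reported as required at 1.5 mM calcium if its knockdown abolishes the increase seen in controls. A reduced increase will be reported as partial impairment. Neither outcome will be attributed specifically to induction or expression.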